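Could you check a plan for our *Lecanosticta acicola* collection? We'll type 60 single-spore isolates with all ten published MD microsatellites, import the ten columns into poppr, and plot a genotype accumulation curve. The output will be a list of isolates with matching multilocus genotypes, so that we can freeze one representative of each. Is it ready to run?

You are using ten markers that aren't ten independent loci, since MD1 encloses MD11 and MD6 overlaps MD10. Counting the same information twice misleads any analysis that takes agreement between variables as evidence. In a test of random mating, these pairs would nudge r̄d toward apparent clonality, and you would need to keep just one of each.

Your list, however, depends only on whether two isolates match. Members of one clone still match when a region is read twice, and isolates that differ somewhere still differ. The redundancy is present, but it can't change either answer, and your accumulation curve already addresses whether the panel has enough resolution.

Go ahead with all ten columns, group the matching isolates, and freeze one from each group.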